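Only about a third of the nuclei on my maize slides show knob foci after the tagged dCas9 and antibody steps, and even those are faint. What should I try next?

My best bet is that dCas9 isn't getting into the knobs, which are very compact and easily overfixed. Compare your current fixation with 2% formaldehyde for five minutes on ice, using fresh young leaves. Permeabilise with 0.5% Triton X-100 for ten minutes, then apply about 60 nM freshly assembled complex for an hour at 37°C. Avoid heat denaturation, since dCas9 needs duplex DNA.

In the same run, use a fluorescent tracrRNA and image one slide before the antibody steps and another after. If the guide signal is weak from the start and gentler fixation doesn't help, try fresh RNA and protein, then a second guide against the 180 bp repeat.

If the guide starts bright but fades, you are losing complex during staining. Postfix in 4% formaldehyde for five minutes after washing off unbound dCas9, and keep the blocking solution RNase free.

If the guide stays bright but the antibody signal is faint, detection is the problem. Try the primary overnight at 4°C at two or three dilutions, or test access with a directly labelled nanobody if your tag has one. If that fails and your dCas9 carries only a few ALFA tags, six at each terminus should recruit more antibody when stained with an Fc-fused nanobody and secondary.

Take z-stacks so you don't miss foci, and include a no-guide slide. Knob content varies widely between maize lines, so if everything stays faint, check yours by conventional FISH, which is also your fallback for counting.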